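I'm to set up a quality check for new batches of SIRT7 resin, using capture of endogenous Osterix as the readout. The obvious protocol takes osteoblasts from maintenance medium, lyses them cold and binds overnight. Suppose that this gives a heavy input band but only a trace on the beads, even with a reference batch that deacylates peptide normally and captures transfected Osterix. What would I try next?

Dead bait would be anyone's first guess, but this batch both catalyses and binds. That points me to the prey's history. I'm using an enzyme to catch something that cells can process before I ever open them, and a processed molecule often fits its enzyme less snugly.

The osteoblasts' sirtuins probably keep native Osterix deacylated, while the transfected protein perhaps swamps the machinery. My input blot can't distinguish the forms. As it stands, the check would fail good resin.

So I'd go back to living cells and suppress deacylation with 10 mM nicotinamide for the 24 hours before collection. Adding it at lysis would recover nothing already lost. I'd keep sister dishes on vehicle, then test 500 µg of each lysate against 30 µg of reference bait and a tag-only control, with no NAD⁺ added. I expect more capture relative to input after treatment. If that band proves reproducible, I'll specify nicotinamide-pretreated osteoblasts for every batch test.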